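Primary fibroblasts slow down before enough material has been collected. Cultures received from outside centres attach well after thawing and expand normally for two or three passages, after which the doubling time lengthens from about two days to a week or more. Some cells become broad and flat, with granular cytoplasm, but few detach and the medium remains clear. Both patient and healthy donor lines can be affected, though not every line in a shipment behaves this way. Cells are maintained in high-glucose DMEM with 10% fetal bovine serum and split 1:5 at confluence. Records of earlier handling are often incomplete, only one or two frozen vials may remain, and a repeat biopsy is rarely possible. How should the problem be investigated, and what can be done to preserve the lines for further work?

This is most likely replicative senescence in lines that arrived with many doublings behind them. Test for mycoplasma by PCR first, since clear medium doesn't exclude it, then compare senescence-associated beta-galactosidase and EdU labelling with a young line, both subconfluent. Quarantine and treat irreplaceable infected lines.

Split 1:2 at 80% confluence, record population doublings, and try 15 to 20% batch-tested serum and 3 to 5% oxygen. Add 1 mM pyruvate and 50 µg/mL uridine for suspected mitochondrial defects.

At the next thaw, freeze several vials within two passages and transduce some cells with hTERT while they still divide well, as it rarely rescues arrested cultures. Immortalise controls alongside. Reprogramming to iPSCs is the fallback, but ask the sending centres first, as they may hold earlier passages.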